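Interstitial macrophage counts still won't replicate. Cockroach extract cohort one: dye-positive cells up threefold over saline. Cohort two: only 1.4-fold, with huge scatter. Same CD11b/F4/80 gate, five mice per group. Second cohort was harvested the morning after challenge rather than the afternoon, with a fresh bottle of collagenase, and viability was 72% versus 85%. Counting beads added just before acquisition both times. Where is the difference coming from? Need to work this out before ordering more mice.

My best bet is the digest, since new collagenase, lower viability and more scatter arrived together. Harvest time changed too, so these cohorts can't prove it. There are three suspects, in this order.

1. Recovery was uneven. Collagenase activity varies between lots, and a fresh bottle can be stronger than an aged one. Interstitial macrophages need digestion for release, but a harsh digest kills them, and beads added at acquisition can't correct for earlier losses. I should titrate the enzyme, reserve one lot and freeze single-use aliquots.

2. I sampled a different point in the response. Recruited monocytes are still arriving and gaining F4/80 after challenge, and labeled residents can expand briefly, so timing could shift the mean, though it explains the viability less well. I'll fix the interval in hours, stagger challenges to match and alternate groups at harvest.

3. The gate is counting other cells. CD11b/F4/80 also admits eosinophils, monocytes and activated alveolar macrophages, and autofluorescence can pass for dye. CD11b+ dendritic cells can slip in too, and may transiently acquire dye during allergen challenges, inflating the count over saline. I'll gate live CD45+ CD64+ MerTK+ CD11b+ Siglec-F-negative cells, check dendritic cells separately for dye and set the threshold on a challenged, undyed lung.

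The existing files come first. If saline yields also fell and counts track viability mouse by mouse, that points to processing. A preserved fold change in frequency with erratic absolute counts suggests cell loss or bead error. Stable saline yields with more monocyte-like cells after challenge favor timing. Backgating should expose eosinophils by their high side scatter.

Next I'll mince lungs from two or three spare mice, ideally challenged, and split each between the old bottle, if any remains, and the new one at half and full strength. After 30 to 45 minutes at 37°C with DNase I, I'll compare live macrophages per milligram. If the digests match, a small comparison of the two harvest times is next, with counts on sections as a fallback.

I'll order once duplicate digests agree within about 20% at over 80% viability, sizing groups for a twofold effect, since threefold from five mice may have been optimistic.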